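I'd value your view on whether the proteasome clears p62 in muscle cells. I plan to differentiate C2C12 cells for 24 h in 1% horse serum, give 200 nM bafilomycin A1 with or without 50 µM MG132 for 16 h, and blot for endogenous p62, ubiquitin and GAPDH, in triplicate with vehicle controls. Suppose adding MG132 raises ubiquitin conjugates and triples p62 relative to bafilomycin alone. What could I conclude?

Let's start with what the band measures: the p62 made, minus the p62 removed, that ends up in our lysate. Bafilomycin blocks lysosomal removal in both arms, so we would like to attribute the extra p62 to blocked proteasomal removal. That requires synthesis to stay the same.

Now let's imagine that the proteasome never degrades p62. MG132 still raises ubiquitin conjugates, and the resulting stress activates Nrf1, Nrf2 and ATF4, which drive transcription of the p62 gene, Sqstm1. With the lysosomal exit shut, the new protein accumulates. We would need synthesis to rise roughly threefold or somewhat more, which is entirely plausible over 16 hours of proteasome inhibition. We could therefore get exactly this blot, and neither GAPDH nor vehicle would expose the difference.

We should also consider that 50 µM MG132 for this long is harsh, inhibits calpains and cathepsins, and can push p62 into insoluble aggregates. Cell loss and extraction could distort the size of the change, although insolubility would tend to hide an increase.

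We can conclude that MG132 impaired proteasome function and increased p62 beyond bafilomycin alone, but not that the proteasome clears p62. Induced synthesis probably explains much of the rise. To separate these, we should measure Sqstm1 mRNA and follow pre-existing p62 by pulse-chase, in bafilomycin with or without a shorter treatment with a selective inhibitor such as epoxomicin, using whole-cell SDS lysates. Slower loss of labelled p62 would support proteasomal clearance.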